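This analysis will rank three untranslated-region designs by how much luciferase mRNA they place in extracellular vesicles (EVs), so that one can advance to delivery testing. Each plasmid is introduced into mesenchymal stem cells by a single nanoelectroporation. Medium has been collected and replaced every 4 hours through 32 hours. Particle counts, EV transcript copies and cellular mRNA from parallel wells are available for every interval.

These samples arise from a brief loading burst that overlaps longer-lasting secretion. EV mRNA can crest with cellular mRNA around 8 hours, ahead of particles around 12, then drop despite sustained expression. A next-day ranking could therefore compare only depleted tails.

Because this timing is not established across cargoes, we will first plot copies, M, and particles, N, by interval for each design. Each window will run from poration until further intervals add particles with little transcript. We will rank designs by ΣM/ΣN within those windows and report yield, ΣM, alongside.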